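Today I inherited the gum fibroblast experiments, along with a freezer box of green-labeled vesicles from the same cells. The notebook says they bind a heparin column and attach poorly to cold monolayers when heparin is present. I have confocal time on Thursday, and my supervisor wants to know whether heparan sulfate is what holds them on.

Vesicles that heparin blocks can still be hindered by native heparan sulfate, so the notebook cannot answer this. I will treat cells and vesicles separately with heparinases I and III, confirm removal, and compare each with its mock.

Either treatment might give two to three times the binding. On Thursday I will tune gain on a digested well and keep fivefold control brightness measurable, since tuning on mocks could saturate the result. Brighter wells would point to a barrier. Other labs see differing effects, so my own wells must settle the direction.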